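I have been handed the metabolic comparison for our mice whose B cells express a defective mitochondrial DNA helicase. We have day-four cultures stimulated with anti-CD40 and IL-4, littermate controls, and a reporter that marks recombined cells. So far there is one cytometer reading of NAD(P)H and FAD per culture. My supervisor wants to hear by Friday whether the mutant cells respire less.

My instinct is to look for NADH buildup and a lower FAD/(NAD(P)H+FAD), but that expectation comes from adding inhibitors to healthy cells. These mutants have been defective throughout activation. They could miss nearly all the normal gain in NAD(P)H and score higher while respiring less. The existing readings cannot settle it.

I need resting cells of both genotypes to see whether that gain occurred. Reporter-negative neighbors will give me an internal control, provided the reporter leaks into neither channel. Glucose can change the gap, so I will hold aliquots with and without it for 45–60 minutes.

Then comes the most informative step. At a steady temperature, I will excite at 355 nm and take baseline medians at 450/50 for NAD(P)H and 560/40 for FAD. I will add oligomycin, titrating around 10 µM, and reread until the signal levels off. Respiring cells should gain NAD(P)H. Mutants that start with a high ratio and hardly move are probably impaired.

Other groups have had mixed results, so I will check oxygen consumption before calling this established.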